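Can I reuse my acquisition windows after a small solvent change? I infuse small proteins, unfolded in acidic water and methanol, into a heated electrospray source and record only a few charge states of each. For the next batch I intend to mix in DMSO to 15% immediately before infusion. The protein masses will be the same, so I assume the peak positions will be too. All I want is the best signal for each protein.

Copying the old windows is the usual shortcut, but it assumes that the same peaks will stay strongest. Each charge state keeps its m/z while the intensity moves between states. For acid-unfolded horse myoglobin and cytochrome c on a heated-source Q-TOF, the average charge starts dropping at roughly 3% DMSO and is down by one to three at around 15%. You could mistake a shrinking peak for suppression while its lower-charge neighbours grow unrecorded.

Not every lab gets the same result, so test your own proteins. Take full scans at 0%, 15% and, after flushing, 0% again, changing nothing else. For each scan, multiply every charge by its intensity, add the products and divide by the total intensity. If DMSO moves that average either way by more than your two 0% values disagree, switch to the strongest run of neighbouring states in the 15% spectrum. Otherwise your old selection stands.

Until you have those spectra, record the entire old envelope with a margin at each end, and make the high-m/z margin the larger one.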